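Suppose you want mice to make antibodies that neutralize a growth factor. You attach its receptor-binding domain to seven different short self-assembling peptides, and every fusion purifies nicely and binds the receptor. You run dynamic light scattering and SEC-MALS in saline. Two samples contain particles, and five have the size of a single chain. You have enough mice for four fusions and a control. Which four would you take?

Those sizes come from protein sitting in clean, dilute buffer, where weak oligomers tend to fall apart. Crowded tissue might favor them, or the peptide might interact with antigen-presenting cells. Neither explanation is proven, but a fusion can look monomeric on both instruments and still be a much better immunogen. So please keep all seven in contention.

For another clue, put the receptor on a surface plasmon resonance chip. Inject each fusion and the unfused domain at 200 nM for two minutes, then watch dissociation for fifteen. Divide the response by its value at the start of dissociation, and plot the natural logarithm against time. A shallower slope hints at avidity. Run about six repeats, because the difference may barely exceed the scatter. This is not an established predictor, so an unchanged slope disqualifies nothing.

Now pick four varied peptides, including apparent monomers, and break ties toward small scaffolds. Your control is the identical unfused domain at matched dose and adjuvant. Neutralization and titers will tell you which fusion works.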